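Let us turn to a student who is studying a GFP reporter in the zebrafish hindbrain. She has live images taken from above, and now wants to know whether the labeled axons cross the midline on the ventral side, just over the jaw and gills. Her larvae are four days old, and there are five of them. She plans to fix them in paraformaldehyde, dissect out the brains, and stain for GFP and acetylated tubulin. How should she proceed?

You may remember that dissection becomes a bottleneck when you need brains by the hundred. That is when we fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the brains free, accepting poorer bright-field detail and the loss of some antigens. But she has five larvae. At about five minutes apiece, she will finish within half an hour, sooner than she could test digestion conditions. Her plan is right. She should anesthetize them, fix in paraformaldehyde, remove the eyes, jaw and gills by hand, and stain the brains as usual.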